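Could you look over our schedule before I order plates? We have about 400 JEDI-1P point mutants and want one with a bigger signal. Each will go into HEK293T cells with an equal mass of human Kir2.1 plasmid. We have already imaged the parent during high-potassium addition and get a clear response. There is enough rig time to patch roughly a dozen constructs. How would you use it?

Normally you would rank against the parent and patch the winners, but by then good mutants may be gone. Kir2.1 itself weakens these sensors and shifts their midpoints positive, and the loss differs between point mutants.

Spend some rig time up front. Substitute chicken Kir2.2, adjusting its dose by measured resting potential. Record the parent and four mutants from −120 to +80 mV, both alone and with Kir2.2. Compare their fractional fluorescence changes and midpoints. Run the library once both stay close to the sensor-only values and the order holds, then patch your hits.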